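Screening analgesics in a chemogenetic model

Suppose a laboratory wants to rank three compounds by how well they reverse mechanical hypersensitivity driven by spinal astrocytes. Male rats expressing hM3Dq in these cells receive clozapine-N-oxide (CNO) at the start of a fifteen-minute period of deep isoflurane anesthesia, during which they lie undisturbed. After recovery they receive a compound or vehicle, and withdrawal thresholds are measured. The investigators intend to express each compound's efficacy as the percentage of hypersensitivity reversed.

Hypersensitivity after astrocyte Gq activation appears to depend on touch and movement in the first minutes, with nociceptive synapses strengthening when that input is present and weakening when it is absent. These rats will therefore probably remain near baseline, leaving nothing to reverse. Give CNO awake instead, allow immediate free movement, and confirm that vehicle-treated hM3Dq rats become more sensitive than CNO-treated control-vector rats. Only then calculate reversal from mean thresholds as 100 × (compound − vehicle)/(baseline − vehicle). With anesthetized dosing, the denominator approaches zero and the ranking becomes noise.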